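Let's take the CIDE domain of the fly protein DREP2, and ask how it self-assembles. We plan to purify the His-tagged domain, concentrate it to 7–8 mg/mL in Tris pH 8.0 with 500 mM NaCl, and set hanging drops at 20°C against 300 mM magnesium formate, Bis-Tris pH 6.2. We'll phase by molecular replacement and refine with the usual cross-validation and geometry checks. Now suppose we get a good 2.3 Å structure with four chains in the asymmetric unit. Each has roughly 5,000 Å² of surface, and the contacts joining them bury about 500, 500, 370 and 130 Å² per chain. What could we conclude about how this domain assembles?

We could conclude that the domain has a plausible surface for binding to itself, but we could not conclude that it forms a tetramer. The two 500 Å² contacts are our best candidates for an assembly interface, and the size of the assembly remains open.

The asymmetric unit is simply the portion from which symmetry generates the crystal. It can contain part of a biological assembly, or pieces of several, and the four chains we choose to display together need not be each other's closest partners. Good refinement statistics support the coordinates without telling us which contacts survive in solution.

The 130 Å² contact covers under 3% of a chain's surface and probably involves only a few residues. That is typical of crystal packing, so we should not rely on it to close a four-membered ring. The 370 Å² contact, at about 7%, is ambiguous. The 500 Å² contacts each cover about 10%, which is modest but credible for a small domain, especially if both use the same residues in the same orientation.

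Discounting the weakest contact changes the picture from a closed tetramer to an open run of subunits. CIDE domains commonly associate head to tail, with a basic face meeting an acidic one. If ours does so, the end chains have faces available for further partners, and we could be looking at a fragment of a helical filament.

We should therefore generate the symmetry mates and see whether the 500 Å² interface repeats into neighbouring units. We would then measure mass by size-exclusion chromatography with multi-angle light scattering at several protein and salt concentrations, since 500 mM NaCl may weaken charged contacts, and look for filaments by electron microscopy. If charge-reversal mutations at the large interface abolish assembly while changes at the smallest do nothing, we will have identified the contact that drives it.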